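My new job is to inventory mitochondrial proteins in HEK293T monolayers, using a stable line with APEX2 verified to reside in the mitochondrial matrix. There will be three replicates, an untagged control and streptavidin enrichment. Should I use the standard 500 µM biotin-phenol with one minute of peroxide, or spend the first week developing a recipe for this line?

I'll be inferring location from a diffusible product, which can credit the wrong place. In liposome selections, inactive genes get copied, probably on nucleotides leaking from active neighbours. And in fly follicle cells, this dose and time make HRP label mainly basement membrane micrometres away, so substrate or time must be cut until biotin matches bait.

That requires a route out for the radicals, and probably too few targets nearby. Mine arise behind the inner mitochondrial membrane, which they don't appreciably cross, amid very concentrated protein. This is the enclosed setting where the standard recipe is well established, and spreading within the compartment only helps an inventory.

I'll load 500 µM for 30 minutes, give 1 mM peroxide for one minute, and quench as usual.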